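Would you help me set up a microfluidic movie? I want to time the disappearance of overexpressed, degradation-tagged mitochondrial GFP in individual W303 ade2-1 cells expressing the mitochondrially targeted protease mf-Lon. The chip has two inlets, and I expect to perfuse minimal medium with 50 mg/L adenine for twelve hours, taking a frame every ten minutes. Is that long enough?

Use the second inlet to switch the cells to 0–2 mg/L adenine. In flask cultures of W303 ade2-1, mf-Lon visibly depletes this reporter only when adenine has dropped. Your feed would continually replace what the cells consume, so a longer movie would never reach that condition.

Preculture with 50 mg/L adenine so that the cells start bright. Load protease-free and untagged GFP controls in neighboring chambers, and record a baseline. Then change to low-adenine minimal medium, keeping glucose at 1% in both feeds. Count time from when the old medium has cleared the chamber.

Compare the strains frame by frame under identical illumination. The protease-free cells help you account for bleaching, and the untagged control matters because untagged GFP brightens after a shift in flasks.

The tagged signal is lower after 2–3 hours in dense batch cultures, though a perfused chamber may keep a different schedule. Film the first run for about six hours after the switch, and use those traces to set the length of later movies.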